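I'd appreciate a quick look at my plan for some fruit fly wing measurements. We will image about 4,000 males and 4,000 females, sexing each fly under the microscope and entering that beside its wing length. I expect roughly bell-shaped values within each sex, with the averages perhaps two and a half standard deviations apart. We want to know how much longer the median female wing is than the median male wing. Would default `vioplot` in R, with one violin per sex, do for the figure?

Yes, it will. Those numbers would be a concern if the wings were pooled without labels and you had to discover the groups from the shape. Default `vioplot` merges two equal Gaussian groups at about that spacing into a single swelling, so a claim about the number of modes calls for Hartigan's dip test and another plotting function.

You will know the sex of every fly, so there are no groups to discover. Each sex gets its own violin, and your comparison uses the medians in the inner boxes, which `vioplot` displays correctly.

Draw the figure with `vioplot::vioplot(wing ~ sex, data = flies)`. Calculate the medians with `tapply(flies$wing, flies$sex, median)` and subtract the male value from the female one. Use one wing, or the mean of both, per fly so that no animal counts twice. List the quartiles for each sex as well, to let readers judge the gap against the spread. Report the difference in millimetres, and use the two default violins as planned.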